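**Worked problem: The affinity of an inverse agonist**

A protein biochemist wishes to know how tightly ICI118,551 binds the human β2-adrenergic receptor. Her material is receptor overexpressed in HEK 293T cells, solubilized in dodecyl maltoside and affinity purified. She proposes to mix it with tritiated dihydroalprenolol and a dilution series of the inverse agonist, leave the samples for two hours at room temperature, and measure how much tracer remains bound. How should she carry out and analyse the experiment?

The receptor has been purified, so every tube holds a fixed number of binding sites. This matters because the same receptor and competitor behave differently in live-cell bystander BRET. In overexpressing cells, low concentrations of ICI118,551 increase the signal from fluorescent propranolol after two hours at room temperature, even when internalization is blocked, and those assays are incubated on ice. The possible causes are extra receptor reaching the surface, tracer being freed from inside the cell, and receptors moving toward the luciferase. Her tubes contain no cell surface, cell interior or luciferase. The standard room-temperature procedure is the right one.

1. Measure the tracer's dissociation constant, Kd, by saturation binding in the assay buffer at room temperature.
2. Dispense equal amounts of receptor in detergent-containing buffer. Use little enough that less than a tenth of the tracer is bound, so that the added concentration approximates the free concentration.
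3. Add tracer at a concentration, L, close to its Kd.
4. Add ICI118,551 in half-log steps from 10 pM to 10 μM. Include tubes without competitor for total binding and tubes with 10 μM unlabelled alprenolol for nonspecific binding.
5. Incubate for two hours at room temperature.
6. Separate bound from free tracer on small gel-filtration columns, and measure the protein fraction by scintillation counting.
7. Calculate percent specific binding as 100 × (sample − nonspecific)/(total − nonspecific).
8. Fit the one-site equation Y = 100/(1 + C/IC50), where C is the competitor concentration.

The midpoint depends on how much tracer is present, and the Cheng–Prusoff relation corrects for this. She should run the assay on the bench as proposed and report the affinity as Ki = IC50/(1 + L/Kd).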